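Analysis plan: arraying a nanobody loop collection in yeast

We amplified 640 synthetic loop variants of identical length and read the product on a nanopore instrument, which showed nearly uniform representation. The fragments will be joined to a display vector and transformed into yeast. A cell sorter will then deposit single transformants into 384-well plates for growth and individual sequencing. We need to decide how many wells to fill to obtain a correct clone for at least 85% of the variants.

The well count will be based on the transformed yeast. Assembly, transformation and growth can make a uniform pool very uneven, so the existing reads give only a best case. Variants that become rare will mostly stay missing even if we sort several times as many cells.

We will estimate the number of independent transformants, aim for far more than the number of wells, and keep outgrowth short. We will sequence plasmids, with minimal amplification, from a large sample of the population to be sorted. Comparing these counts with the original reads at equal depth will reveal any depletion.

A pilot plate will supply u, the fraction of wells giving a pure, readable clone, and q, the fraction of those clones that are perfect. Expected recovery from N wells is the mean of 1 − (1 − u·p·q)^N across all 640 variants, where p is the frequency in yeast and is zero for undetected variants.

We will choose the smallest N reaching 85% and check progress after each batch. If the curve levels off lower, we will remake the missing variants as a smaller pool.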